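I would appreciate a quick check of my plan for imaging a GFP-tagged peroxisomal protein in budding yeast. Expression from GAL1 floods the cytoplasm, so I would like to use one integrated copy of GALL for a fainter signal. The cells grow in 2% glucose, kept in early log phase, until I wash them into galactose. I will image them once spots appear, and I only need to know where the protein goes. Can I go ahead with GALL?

The usual way to get less protein is to use a weaker promoter, and its flaw is that weaker need not mean better repressed. That matters when cells wait in raffinose, where GALL leaks more than GAL1, probably because it lacks one of the paired Gal4 sites needed for full Gal80 inhibition. Your cells stay in glucose until the wash, so Mig1 supplies additional repression and the problem does not arise. Low induced expression is also exactly what you want. Go ahead with GALL.

Verify the single integration, grow the culture as planned, and wash thoroughly to remove the glucose. Expect a lag, possibly of hours, as glucose-grown cells adapt to galactose. Take images at several times on the first attempt to find a good window, with an untagged strain alongside for autofluorescence.

GALL gives around 2% of GAL1's induced output, so you may need longer exposures. Its activity also fluctuates and can fall after an early peak, so examine plenty of cells and confirm the spots with a peroxisomal marker.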